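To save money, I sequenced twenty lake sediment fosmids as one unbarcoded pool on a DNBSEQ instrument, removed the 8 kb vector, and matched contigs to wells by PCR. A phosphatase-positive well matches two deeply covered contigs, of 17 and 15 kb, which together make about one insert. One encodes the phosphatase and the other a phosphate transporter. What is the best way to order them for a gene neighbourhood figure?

They may not be neighbours. Two separate inserts and two backbones would make a packageable 48 kb circle, and short reads would merge those backbones before you trimmed them away. Vector depth cannot help, because every pooled clone contributes to it.

Restreak that well and sequence its fosmid alone with long reads, keeping the vector. Look for reads crossing every backbone completely into unique flanking DNA, then verify the circle with a diagnostic digest. Draw one neighbourhood only if the contigs join without vector. Otherwise, show and classify them separately.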